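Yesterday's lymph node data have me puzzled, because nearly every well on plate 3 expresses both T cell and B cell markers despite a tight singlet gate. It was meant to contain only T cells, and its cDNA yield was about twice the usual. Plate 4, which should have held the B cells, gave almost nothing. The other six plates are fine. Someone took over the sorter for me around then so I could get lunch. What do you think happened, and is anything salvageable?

Most likely the plate wasn't swapped at the handover, so the B cells were sorted into plate 3 on top of the T cells. That explains the mixed markers, doubled yield and empty plate 4. Each cell would have passed the singlet gate separately.

1. Check the sort log and ask your colleague whether the plate was changed. Finding both a rearranged TCR and BCR in most wells would confirm two cells, if your reads cover them.
2. Exclude both plates from the single-cell analysis, since shared genes can't reliably be assigned to either cell. Plate 4 isn't worth further sequencing.
3. Keep plate 3 if receptor sequences are useful. TRUST4 or MiXCR can recover them from full-length data, and both index files should map onto its wells, with plate 4's describing the B cells. The pairings are accidental, so they say nothing about cell interactions.

If the six good plates cover both cell types for each animal and condition, carry on with those. Repeat the sort only if you've lost a necessary comparison, and include a sample from the other group so that batch and condition stay separable. At future handovers, seal and remove the finished plate before leaving.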